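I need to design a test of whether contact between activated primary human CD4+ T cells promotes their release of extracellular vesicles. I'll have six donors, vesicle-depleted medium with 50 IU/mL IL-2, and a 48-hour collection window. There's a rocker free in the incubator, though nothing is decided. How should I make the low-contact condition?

Whatever I choose will act for days on living cells, which have time to adjust. A tool meant to remove one input can thus reset their overall activity. Vesicle release rises with activation, so a quieter culture could yield fewer vesicles, and I'd give contact too much direct credit.

Rocking carries that risk. It can lower CD25 and ICAM-1 on preactivated CD4+ cells even in IL-2, conceivably because clusters maintain activation. Experience differs among labs, so I'll measure it here.

I'll activate each donor's cells together, then divide them equally among matching plates: static, rocked, and static with LFA-1 blocked as a second way of limiting contact. At the split and at collection, I'll record both markers' intensities, clustering and viability. I expect the rocked cells to be dimmer. If they are, I'll report their vesicle yield as reflecting motion and activation as well as contact.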